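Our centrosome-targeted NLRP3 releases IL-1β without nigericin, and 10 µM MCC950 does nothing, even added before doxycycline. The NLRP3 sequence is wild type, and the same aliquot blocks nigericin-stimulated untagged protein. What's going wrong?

Probably nothing. MCC950 holds the NACHT domain closed, and crowding NLRP3 at the centrosome likely loosens that conformation so the drug binds poorly. That needs no mutation, and dosing earlier won't help.

The mechanism isn't certain, so check that signalling still needs the NACHT domain. Add 0.5 to 2.5 µM oridonin or 1.5 to 6 µM CY-09, which bind differently, 30 minutes before LPS and doxycycline. Both should inhibit, and blocking ATP binding with a Walker A mutation (mouse K228A) should silence the fusion. If all three fail, suspect that the tag simply brings pyrin domains together.

The other candidates are overexpression and IL-1β leaking from dying cells. Titrate doxycycline with and without MCC950, comparing your fusion with untagged NLRP3 and a targeting-defective fusion at matched protein levels. If only the targeted version fires, localisation is responsible. If both fusions fire, move the tag or lengthen the linker. If all three do, lower expression. Include nigericin at low induction, since an extra response that MCC950 removes shows the fusion can still bind drug.

On the same plate, try 20 µM VX-765 and measure LDH and ASC specks. Death and IL-1β release that persist without specks suggest toxicity, so shorten induction and blot the supernatant for mature p17, because ELISAs can detect the precursor.

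If resistance persists at low expression, use VX-765, ASC knockout and a pyrin-deleted fusion as further controls. Before crediting the centrosome itself, check whether clustering NLRP3 elsewhere does the same thing.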